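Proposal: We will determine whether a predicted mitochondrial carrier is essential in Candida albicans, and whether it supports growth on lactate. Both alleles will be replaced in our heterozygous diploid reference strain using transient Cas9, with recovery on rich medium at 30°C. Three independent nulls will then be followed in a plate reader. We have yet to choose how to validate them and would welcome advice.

Review: You propose to judge whether a loss is survivable by examining only its survivors. Whenever a change is harmful enough, isolation favours individuals with some second difference that makes it bearable. Slow-growing mycobacteria, for instance, need the ESX-5 secretion system unless their outer membrane leaks, so isolating mutants that lack it selects for unrelated envelope defects.

Here the second difference could be loss of heterozygosity (LOH). Independent Candida nulls can all be homozygous over most of a chromosome, possibly because that lets them live. They would pass locus PCR, and you might call an essential carrier dispensable or blame it for a lactate defect caused by other variants.

Three matching clones would therefore establish neither claim. Please sequence the genomes of the immediate parent, every null and control edits, including single-allele deletions. Plot allele fractions at the parent's heterozygous sites, looking for runs near 0 or 1, because depth alone misses copy-neutral LOH. Call the gene dispensable under your conditions only if heterozygosity is retained without other suspect changes. If all nulls show large LOH, shut off a covering copy in a verified heterozygous strain and sequence any survivors.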